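A mouse's eyelid need only close by a tenth for some detectors to record a learned blink. Stray flickers clear that bar too, at random moments. In an animal that has learned little, they form a large share of the detections, and it appears to have a timing defect.

A stain for bacterial debris in the colon wall indicates leakage in macaques. Healthy African green monkeys can stain as heavily as some infected macaques despite an unbroken gut lining, possibly because their immune cells store the debris. In both examples, subjects differ in a side trait that moves the measurement.

**Exercise**

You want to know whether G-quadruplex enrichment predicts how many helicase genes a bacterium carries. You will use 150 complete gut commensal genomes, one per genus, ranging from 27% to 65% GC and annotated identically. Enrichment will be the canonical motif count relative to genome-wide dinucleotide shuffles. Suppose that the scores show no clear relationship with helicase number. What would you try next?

**Solution**

These genomes are being ranked on a derived number although they may differ in structure that also raises it. Those with most of that structure will drift to the top. The counterpart of stray flickers is chance motifs in G-rich patches, which a genome-wide shuffle fails to reproduce. And like the monkey, each region needs its own baseline. Otherwise patchy genomes score too high, which could obscure a real relationship.

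Before adding genomes, change the scale of the null. Low-GC bacteria often owe their apparent enrichment to patches of a kilobase or more, so expect many calls to disappear. Make about 1,000 randomizations per genome by shuffling within 1-kb windows, preserving dinucleotides and window order, and scan both strands. There is no guarantee that a relationship will emerge, but retest it using log2((observed + 0.5)/(local null mean + 0.5)).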